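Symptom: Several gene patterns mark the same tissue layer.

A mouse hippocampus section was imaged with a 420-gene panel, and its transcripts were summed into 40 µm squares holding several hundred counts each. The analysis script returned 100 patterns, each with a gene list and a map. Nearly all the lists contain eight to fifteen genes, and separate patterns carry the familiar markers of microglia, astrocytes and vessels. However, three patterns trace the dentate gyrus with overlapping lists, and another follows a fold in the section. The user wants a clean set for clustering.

This is the ordinary result of requesting a generous number of components from independent component analysis (ICA). The remedy is to merge and discard components on the existing grid.

A new grid is needed when bins are so small that they hold only sparse fragments of cells. Many components then describe a single gene, and the markers of one cell type fail to appear together. Here the squares are 40 µm wide and well filled, nearly every component has many genes, and scattered cell types have coherent signatures. The width is doing its job, so continue with the usual cleanup.

1. Confirm that each component is oriented with its most extreme weight positive, and retain those with kurtosis above 3.
2. Annotate each from its map and contributor genes. Contributors have |z| ≥ 3, where z is the gene's loading minus the component's mean loading, divided by the standard deviation of its loadings.
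3. View the three dentate gyrus components side by side. Merge them if their genes and maps describe the same population. Keep one separate if it marks a distinct, interpretable part of the structure.
4. Overlay the fold component on the tissue image, and discard it if it follows the damage.
5. Remove any other artifacts, uninterpretable signals and components confined to a few bins. Ending with roughly 60 to 80 of the original 100 is reasonable, although that is not a quota.
6. Cluster the bins on the retained components, and compare the cluster map with the known anatomy.
7. Use component weights to locate individual cell types, since a cluster may represent a neighborhood containing several types.

Avoid removing the duplicates by rerunning with far fewer components. Redundant signals are easy to merge afterward, whereas too few components can leave different populations combined.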